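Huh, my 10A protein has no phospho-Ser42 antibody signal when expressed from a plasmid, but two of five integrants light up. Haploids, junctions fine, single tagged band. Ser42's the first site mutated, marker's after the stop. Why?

Those two integrants most likely still have Ser42. Recombination can cross over within the coding sequence, between Ser42 and the marker, bringing in the tag and downstream mutations while keeping the chromosome's wild-type start. Ser42 is furthest from the marker, so it's the easiest change to lose, and junction PCR and band size would both look fine. The negative plasmid result argues against antibody cross-reactivity.

Amplify the locus from all five, using a primer upstream of your homology arm, and sequence across all ten sites. I'd expect serine at 42 in the two positives, perhaps with neighbouring sites also wild type. The three negatives are your best candidates, but the blot says nothing about their other nine sites. Keep any with all ten, ideally two independent clones.

If none is complete, rebuild with about 500 bp of homology upstream of Ser42 and screen more colonies. More reliably, delete the native coding sequence first, using a diploid or covering plasmid if it's essential. Sites can still be lost in a heterozygous deletion diploid, probably by repair from the remaining wild-type copy, so sequence the final haploids either way. If Ser42 keeps returning, express 10A from its own promoter on a centromeric plasmid in the deletion strain, and compare with wild type on the same vector.

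Should the positives read as clean 10A, look for a second, wild-type copy with primers inside the gene, and reblot tag pulldowns beside the plasmid sample at matched protein levels to check antibody specificity.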